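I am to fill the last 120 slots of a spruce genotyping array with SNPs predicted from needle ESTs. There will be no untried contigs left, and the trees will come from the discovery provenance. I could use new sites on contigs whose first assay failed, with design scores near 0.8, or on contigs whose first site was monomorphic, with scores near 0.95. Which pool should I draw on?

Either way I am making a second attempt, but in one pool the first prediction went untested and in the other it was refuted. A refutation tends to reach beyond a single claim, because other claims built on the same data inherit its defects.

Here the data are the aligned reads. A few erroneous ones, or one rare haplotype, could create several apparent SNPs along a contig. A dead assay more probably means trouble beneath one oligo. Design scores estimate whether an assay will work, so following them could buy me excellent assays for sites that don't vary.

In fish EST panels, monomorphism persists strongly across a contig and failure scarcely does. Retried failures roughly match untried contigs and give about 1.5 times the yield of monomorphic ones. For spruce this is only a suspicion, and short exons or dense polymorphism could make failures recur.

I'll draw on the failed contigs, moving off the old oligo sites and preferring candidates with more than two minor-allele reads. Monomorphic contigs get any leftover slots. After the run I'll calculate assay success and the polymorphic fraction for each pool used, with binomial intervals. If the pattern holds, the retried failures should come close to the first array's yield.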